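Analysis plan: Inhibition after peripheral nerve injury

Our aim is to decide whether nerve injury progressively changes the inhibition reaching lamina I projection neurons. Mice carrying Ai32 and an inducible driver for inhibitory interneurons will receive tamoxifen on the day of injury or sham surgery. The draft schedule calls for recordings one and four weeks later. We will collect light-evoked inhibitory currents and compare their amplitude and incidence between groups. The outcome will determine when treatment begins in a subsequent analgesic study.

The schedule must change first. A week after tamoxifen, light may barely depolarize the interneurons, probably because channelrhodopsin takes weeks to accumulate. Larger responses at four weeks could then resemble recovering inhibition even if no synapse had changed.

1. We will separate induction from surgery. Every mouse will be recorded at the same interval after tamoxifen, at least three weeks, with ages matched across groups. If young tissue is needed, we will induce at postnatal day 14 for recording at five weeks.

2. We will check that interval in pilot animals, since the guidance rests on a single line. Peak photocurrent will be measured in labelled cells at −70 mV during a 500 ms light step and plotted against days since induction. Expect roughly ten picoamps at one week and over a hundred at three, but our own curve will decide.

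3. We will estimate each flash's effect as ΔV ≈ I × R × (1 − exp(−t/τ)), using photocurrent I, input resistance R, pulse duration t and membrane time constant τ. With 10 pA, 1 GΩ, 5 ms and 30 ms, this gives only 1.5 mV. Fluorescence and high resistance therefore cannot qualify a preparation.

4. We will measure spike probability and jitter from rest at 0.1, 2 and 10 Hz in injured and sham tissue, using the mapping light. Reliability varies between labs even with constitutive drivers, and the roles of cell type, illumination and preparation remain untested.

5. We will map with ten 5 ms pulses at 0.1 Hz, provided the interneurons follow them. Short, invariant latencies will identify candidate direct inputs, with confirmation sought in tetrodotoxin plus 4-aminopyridine. Failure during fast trains will not exclude an input.

6. We will compare amplitude and incidence only where presynaptic firing is verified. Other blank recordings will be classed as uninterpretable and will not influence treatment timing.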